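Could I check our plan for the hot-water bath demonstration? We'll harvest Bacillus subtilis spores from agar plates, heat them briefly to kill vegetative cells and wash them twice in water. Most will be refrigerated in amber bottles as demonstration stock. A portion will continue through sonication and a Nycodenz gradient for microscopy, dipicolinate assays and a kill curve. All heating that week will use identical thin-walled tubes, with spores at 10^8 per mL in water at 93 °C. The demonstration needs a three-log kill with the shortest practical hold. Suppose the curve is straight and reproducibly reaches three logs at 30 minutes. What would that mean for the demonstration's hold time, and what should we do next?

A kill curve predicts a hold time when the spores, suspending medium and heating history match those in use. Much of that is secured here. Identical thin-walled tubes at 93 °C should warm alike, and warm-up is minor against 30 minutes. Concentration is matched, and a common harvest removes differences in sporulation conditions. Both portions receive the initial heating, so heat activation is not an obvious difference. A few days of refrigeration in amber bottles should change little.

The match fails at purification. Sonication disperses clumps, while the gradient removes debris and selects dense, mature spores. Two water washes do much less, and plate-grown material can retain matrix, dead cells and aggregates. Your curve would therefore describe a preparation that the demonstration never uses.

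Could that matter over only three logs? Microscopic clumps heat through almost instantly, so insulation is no concern. However, a clump yields a colony until its last spore dies, which delays the apparent kill. Residual material may also protect spores, and processing may alter their resistance. A straight, reproducible curve in the purified portion excludes none of this, nor do microscopy and dipicolinate assays on that portion. Your result implies a decimal reduction time of 10 minutes. If the stock's were just 12, a 30-minute hold would give 2.5 logs. Since you want the shortest hold, there is no margin to absorb that difference.

Thirty minutes is established only for the purified spores. There is a real risk that the stock needs longer, although I cannot say how much. Next, run a replicated kill curve on the refrigerated demonstration stock under demonstration conditions, sampling from zero to about 90 minutes. Set the hold at the earliest time that consistently gives three logs against that stock's own starting count.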